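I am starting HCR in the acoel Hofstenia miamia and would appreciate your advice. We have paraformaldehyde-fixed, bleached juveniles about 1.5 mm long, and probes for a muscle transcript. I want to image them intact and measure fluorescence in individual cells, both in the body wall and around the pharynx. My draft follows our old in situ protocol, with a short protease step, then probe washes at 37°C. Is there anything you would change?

Try replacing the protease with DEEP-Clear S1 (37°C, 30 minutes) on your bleached juveniles. In planarians, proteinase K chiefly helps penetration, whereas S1 also makes cells markedly brighter and needs no added digestion. Lower the four 30-minute probe washes to room temperature too, which gives about a threefold gain in planarians, and verify specificity with no-probe and biological negatives. Do not mount in Scale S4, as it kills the signal; 80% glycerol is suitable. These benefits may not transfer to acoels, so run S1, digested and untreated juveniles together and compare per-cell intensity against depth at identical settings.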